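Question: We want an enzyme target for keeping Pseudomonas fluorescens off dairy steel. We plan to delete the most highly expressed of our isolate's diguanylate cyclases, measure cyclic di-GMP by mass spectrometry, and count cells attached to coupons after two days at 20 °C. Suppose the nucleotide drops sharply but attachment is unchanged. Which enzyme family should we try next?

Best answer: Your mutant would still carry other enzymes for the same reaction. An extract pools the output of all such enzymes, and the one that dominates the total need not be the one that governs a behaviour. Your other cyclases would therefore be untested, and moving on could mean abandoning a family whose inhibition would keep the steel cleaner.

Clear depletion with an intact phenotype doesn't clear the relatives. Acinetobacter baumannii has two polyphosphate kinase 1 enzymes: removing PPK1B can deplete polyphosphate without affecting biofilm, whereas removing PPK1A can cut biofilm with little change in polyphosphate. The cause is unknown and other labs report mixed results, so for your isolate this is a suspicion to check.

Stay with the cyclases. List them by protein similarity, since annotations can miss some, and test a mutant of each with matched passage history. Score attachment in all of them, including those with normal nucleotide levels. If no single loss matters, combine deletions to look for redundancy. When a mutant attaches poorly, put its gene back and see whether attachment returns.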